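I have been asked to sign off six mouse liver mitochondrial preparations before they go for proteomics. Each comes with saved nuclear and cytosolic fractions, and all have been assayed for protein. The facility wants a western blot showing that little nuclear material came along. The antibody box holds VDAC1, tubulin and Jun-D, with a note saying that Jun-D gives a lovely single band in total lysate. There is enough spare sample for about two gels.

What I need is a protein whose presence in these tubes could only mean nuclear carryover. A single band in lysate tells me nothing about where Jun-D lives. In some human cells, both it and c-Jun also reside in mitochondria, so a clean preparation can give a band. I don't know whether mouse liver behaves that way, which means I couldn't interpret such a band. I'll order a histone H3 antibody before spending any sample.

I'll load 15 µg of every fraction, stop the run with the dye front still on the gel, and transfer to a 0.2 µm membrane, since H3 is only about 17 kDa. The nuclear lanes must show strong H3 before I trust a blank elsewhere.

I can sign off preparations with enriched VDAC1, faint tubulin and at most a trace of H3 after a long exposure. Clear H3 calls for another low-speed spin or a fresh, gentler homogenization. I'll also tell the facility that this check leaves endoplasmic reticulum and other co-pelleting organelles untested.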